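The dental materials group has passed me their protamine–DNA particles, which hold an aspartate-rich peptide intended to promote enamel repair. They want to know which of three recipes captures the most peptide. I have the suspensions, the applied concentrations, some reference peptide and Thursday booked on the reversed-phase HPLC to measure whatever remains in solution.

The recipes will leave different amounts of protamine dissolved, and that matters. With little or none around, part of an acidic peptide can be held in the HPLC and turn up one injection later. Water standards would then give too shallow a slope, and a concentrated sample could inflate its neighbour. I can't count on a harsher gradient to prevent this.

I'll spin out the particles first so that I don't disturb binding. Then I'll give every supernatant and calibrant an extra 75 µg/mL protamine (190 µL plus 10 µL of 1.5 mg/mL stock). Four independently duplicated levels, plotted at their original concentrations, will make the curve. The captured fraction is 1 − unbound/applied.

This fix is only known qualitatively, for a single peptide and setup. Before ranking recipes, I'll compare protamine-only blanks following the strongest calibrant, spiked and unspiked. I want negligible carry-over after spiking and no further gain in area with extra protamine; otherwise the dose goes up. I'll also look for haze, overlapping peaks and poor recovery from supernatant.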